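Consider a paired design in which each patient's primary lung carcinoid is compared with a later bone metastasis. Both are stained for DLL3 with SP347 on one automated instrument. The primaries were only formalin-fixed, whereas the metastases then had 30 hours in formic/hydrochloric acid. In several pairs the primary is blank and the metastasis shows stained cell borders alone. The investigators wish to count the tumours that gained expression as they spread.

Classify the border-only metastases as indeterminate, and withhold them from the count of gains. To see why, think of observed staining as true signal, minus what acid removes, plus what acid creates. If the last term were zero, any staining would prove expression. Limited cell-line evidence indicates that prolonged strong acid can create membranous staining, whereas true signal is typically granular and cytoplasmic. Pairing cancels neither acid term, since only the metastasis was exposed. With both terms unknown, neither positive nor negative follows. Only undecalcified or validated, gently decalcified metastatic tissue can decide.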